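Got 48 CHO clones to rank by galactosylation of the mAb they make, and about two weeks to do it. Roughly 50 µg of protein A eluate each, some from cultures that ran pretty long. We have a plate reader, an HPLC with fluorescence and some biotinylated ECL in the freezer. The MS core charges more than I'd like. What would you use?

I'd use the HPLC to run released, 2-AB labelled glycans by HILIC. It resolves G0F, G1F and G2F directly, and 48 samples fit comfortably into two weeks.

1. Exchange about 20 µg of each eluate into neutral phosphate buffer, since Tris and glycine interfere with labelling. Keep the rest for repeats.
2. Denature and digest with PNGase F overnight at 37 °C, then remove the protein and dry.
3. Label with 0.35 M 2-AB and 1 M picoline borane in 70:30 DMSO/acetic acid for two hours at 65 °C, then clean up by HILIC SPE.
4. Run an amide column from roughly 75 to 55% acetonitrile against 50 mM ammonium formate, pH 4.4, with excitation at 330 nm and emission at 420 nm.
5. Rank by (G1 + 2 × G2) divided by 2 × (G0 + G1 + G2), using peak areas.

Try a reference IgG first to assign peaks, and include it in every batch. Track Man5 separately, since long cultures often have more of it and less galactose. Confirm your best clones from cultures harvested on the same day.

A rapid labelling kit is worthwhile if time matters more than cost. If you can't get a column, ECL on equally coated, heat-denatured mAb gives a rough ranking, and you could send just the top five for MS. ECL may also bind mannose-rich protein, though this is uncertain for CHO antibodies, so first check that their signal drops after β1-4-galactosidase.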